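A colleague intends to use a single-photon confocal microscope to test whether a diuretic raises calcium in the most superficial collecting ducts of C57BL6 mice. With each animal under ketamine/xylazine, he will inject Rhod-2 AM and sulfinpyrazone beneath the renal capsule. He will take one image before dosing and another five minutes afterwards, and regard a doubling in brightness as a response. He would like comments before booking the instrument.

The plan needs a different loading route and continuous recording. Subcapsular Rhod-2 AM leaves mouse collecting ducts almost without label, despite sulfinpyrazone, and changing microscopes will not put dye into them. In addition, multiphoton recordings show that some loaded cells peak spontaneously at roughly three times resting fluorescence. Two snapshots could catch a trough and then a peak, passing his threshold without any drug effect.

I recommend the following procedure.

1. Exteriorise the kidney and hold it steady. Dissolve the dye in DMSO, dilute it to 10 µM, and fill a pipette with a tip near 2 µm.
2. Under a stereomicroscope, micropuncture a surface tubule or the interstitium next to it. Deliver 5–10 nl/min for 15–20 minutes.
3. Find ducts by their mixed, bulging cells below a Y-shaped junction. Verify that the cells themselves are labelled and that fluid still flows. For weak labelling, try a wait of about 30 minutes for de-esterification before increasing the dose.
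4. Check that the confocal resolves these cells, and record through a vehicle injection, because the method is established for multiphoton imaging. Use the instrument's usual Rhod-2 excitation, as 860 nm is the multiphoton setting.
5. Film bright cells for five minutes before and five minutes after diuretic or vehicle. Measure over nuclei, subtract background, and calculate F/F₀ using the intervals between peaks for F₀.
6. Follow luminal diameter as a rough guide to flow. Increased flow raises calcium in isolated ducts, so a diuretic could act indirectly.
7. Apply local ATP last, before describing any cell as unresponsive. Poor loading can also give flat traces, so do not rely on the fraction responding.
8. Compare changes in peak height and frequency between drug and vehicle, with animals as replicates.

He should book a pilot session with micropuncture loading and replace the paired snapshots with matched movies.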